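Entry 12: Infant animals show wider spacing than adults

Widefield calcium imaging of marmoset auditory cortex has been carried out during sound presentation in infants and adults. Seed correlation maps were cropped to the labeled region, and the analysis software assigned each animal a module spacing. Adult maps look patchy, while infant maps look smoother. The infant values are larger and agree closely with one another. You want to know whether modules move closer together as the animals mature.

Likely cause: The infant values may describe the region of interest (ROI). A wavelet search always picks a best wavelength, and the edges of a broadly correlated, cropped map can pull it toward long values. Similar ROIs then give similar answers, so close agreement is no reassurance.

Remedy: Work through these steps, of which the third and fourth matter most.

1. Filter broadly, for example passing 0.05–3.2 mm, since narrow filters can create ripples. Look for repeating patches and plot correlation against distance. Modules give a dip and rebound, while widespread activity gives a steady decline.
2. Fit Morlet wavelets to maps from a grid of seeds, using k = 7, 24 orientations and 0.005 mm steps over a range bracketing the expected spacing. Average the best local wavelengths per marmoset.
3. Fill each marmoset's own ROI with a constant correlation and fit it identically. If the software subtracts the mean, use a smooth, nonperiodic decay with matched noise. Evidence on the size of this artifact is limited, so do not borrow another lab's null.
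4. Within each age, run a paired test of real against null wavelengths. Report both, with the confidence interval of their difference.
5. Crop clearly modular adult maps with the infant ROIs. If their spacing survives, those ROIs can reveal comparable modules.
6. Compare ages only if both show repeating patches and depart from their nulls. Otherwise, report that spacing could not be established at the failing age.

Limits: A match to the null does not rule out modules, which could be masked or happen to share its wavelength. Use two-photon imaging to compare cell pairs under 100 µm apart with pairs 300–400 µm apart. High correlations in both indicate widespread coactivation. Confine your conclusion to sound-evoked activity, because spontaneous activity may be organized differently.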